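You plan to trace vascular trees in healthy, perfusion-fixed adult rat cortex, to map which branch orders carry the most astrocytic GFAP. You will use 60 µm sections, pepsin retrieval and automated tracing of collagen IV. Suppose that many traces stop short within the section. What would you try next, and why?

The tracing relies on a marker with an uneven covering, and methods that need access tend to miss whatever is most enclosed. Coarsely ground kidney stones can likewise give negative cultures, probably because microbes stay trapped inside.

Here the covering is astrocytic, though its role as a barrier is unproven. Even in healthy rats and after pepsin, GFAP-rich segments often show little collagen IV. Traces would therefore lose the very branches sought, understating their coverage.

I would neither lower the threshold nor bridge gaps with GFAP. I would trace an independent label, piloting a cold-perfused fluorescent dextran–acrylamide cast in new animals. Replacement labels can also mislead: in mice, tomato lectin can be incomplete and fluorescent gelatin can reduce GFAP-positive area. Before assigning branch orders, I would confirm continuity through heavily wrapped stretches and compare GFAP with conventionally fixed controls.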